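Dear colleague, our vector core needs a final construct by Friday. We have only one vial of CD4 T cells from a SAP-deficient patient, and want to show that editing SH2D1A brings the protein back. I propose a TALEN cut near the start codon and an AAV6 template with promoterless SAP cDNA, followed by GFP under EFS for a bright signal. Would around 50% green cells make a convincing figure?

It would not, because in patient T cells that template at SH2D1A produces about 50% green cells while SAP stays missing. GFP has its own promoter and shines regardless.

Save your vial for a template with no internal promoter. Ask for codon-optimised SAP cDNA lacking its stop codon, P2A, GFP, the WPRE expression element and SV40 polyA, between 850 bp homology arms. The P2A peptide lets one transcript supply both proteins. Nearly half the cells then regain normal SAP, matching the green fraction. Submit that construct on Friday, and plot SAP staining against GFP for your figure.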